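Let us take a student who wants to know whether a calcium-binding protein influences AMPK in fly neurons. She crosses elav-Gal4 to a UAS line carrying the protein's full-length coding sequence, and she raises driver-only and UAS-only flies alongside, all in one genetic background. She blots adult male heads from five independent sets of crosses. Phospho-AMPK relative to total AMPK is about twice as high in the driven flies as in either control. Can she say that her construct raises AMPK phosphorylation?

The usual approach is to compare driven flies with both parental controls, and it has a flaw when the construct is an RNAi hairpin. Neither control expresses a hairpin, yet driving one in neurons can roughly double or triple head phospho-AMPK even if it targets nothing in the fly. The evidence for that is narrow, so in a knockdown experiment you would measure it yourself with a driven non-targeting hairpin and use those flies as your baseline.

Now look at what our student expressed. It is a coding sequence, and none of her flies makes a hairpin. She has no induced RNAi to control for, and her two parental controls are the right ones.

She should therefore carry on as planned. She treats each independent cross as one replicate, divides the driven flies' phospho-to-total ratio by that of each control, and reports both fold changes with confidence intervals. If both intervals lie above one, she can say that expressing this construct in neurons raises AMPK phosphorylation in heads.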